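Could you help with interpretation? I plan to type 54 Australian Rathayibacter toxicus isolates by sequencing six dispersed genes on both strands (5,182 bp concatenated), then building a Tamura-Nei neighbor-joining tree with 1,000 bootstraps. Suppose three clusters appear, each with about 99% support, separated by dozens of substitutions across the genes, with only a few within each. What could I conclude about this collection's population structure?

The strongest evidence is the gap between the distances. Dozens of substitutions between clusters, against only a few within them, means the groups would be obvious in the alignment before any tree was drawn. Reading both strands makes sequencing error an implausible source, and differences spread across dispersed genes argue against one unusual locus driving the split. Bootstrap values near 99% show that the grouping is stable when sites are resampled.

Might neighbor-joining itself have created the clusters? Tree methods tend to disagree when internal branches are very short, or when sequences are so divergent that repeated substitutions obscure their history. Here the separating branches are long relative to the variation within groups, while overall divergence is only roughly 1% of the 5,182 bases. The Tamura-Nei correction will be tiny, and parsimony or maximum likelihood should recover the same three groups. They might shuffle nearly identical isolates within a cluster, but that wouldn't alter membership.

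You could conclude that these 54 isolates comprise three well-supported, genetically distinct lineages, each with little diversity at the six loci. The collection is clearly structured, in a pattern consistent with largely clonal descent, and you can reasonably use the three groups to compare where, when and from which hosts the isolates were collected.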